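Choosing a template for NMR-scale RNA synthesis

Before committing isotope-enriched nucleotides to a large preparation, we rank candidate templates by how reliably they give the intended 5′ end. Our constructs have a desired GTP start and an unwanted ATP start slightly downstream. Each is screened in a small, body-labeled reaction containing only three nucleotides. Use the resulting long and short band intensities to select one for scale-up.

1. Calculate stop position minus start position for both starts and the first few sites needing the absent nucleotide. Stops can leak, so unwanted RNA may reach exactly the desired length. If no plausible lengths coincide and the gel resolves them, rank by length.

2. Otherwise, repeat the screen identically with γ-32P ATP as the label, and record the long-to-short ratio, r. This is the deciding measurement, because it exposes wrong 5′ ends inside the apparently correct band.

3. Avoid phosphatase, which removes the label, and include inactive polymerase, because kinases can transfer it.

4. From the body-labeled screen, calculate S, the short signal per labeled phosphate. Unwanted RNA is D = S(1 + r). Desired RNA is U = (long signal − rSn)/m, where n and m count labeled phosphates in the read-through and desired products. This credits leaked RNA to its true start.

5. Rank by U/(U + D), provided turnover is similar and later leakage is negligible. Uncorrected scores are only ceilings and may favor the leakiest template.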